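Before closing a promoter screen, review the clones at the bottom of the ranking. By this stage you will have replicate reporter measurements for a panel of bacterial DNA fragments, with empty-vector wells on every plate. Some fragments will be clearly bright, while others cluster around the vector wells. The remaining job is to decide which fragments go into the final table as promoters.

1. Accept signals far above the vector, where baseline choice hardly matters.
2. Label the cluster unresolved. Cloned DNA can suppress vector background enough to conceal its own weak promoter, and extra plates will not expose that.
3. Give each fragment you pursue its own promoter-dead twin. Background shifts are poorly characterized and may go either way, so never share baselines between fragments.
4. Design the twin by finding −10 elements on both strands and changing one conserved base in each (for sigma-70, the −11 adenine to thymine). Avoid deletions, new junctions and regulator sites, which could shift expression for other reasons.
5. Where several promoters face the reporter, mutate them separately and jointly. Use the joint mutant as the twin, because neighbors can interfere with each other.
6. Grow originals, mutants and vector together in one host and medium for comparability. Calculate original minus twin, with standard error √(SE₁² + SE₂²) for independent cultures.
7. List fragments that consistently exceed their twins, and seek confirmation from a transcript that the mutation abolishes. For the rest, report no detected activity only for the elements and conditions tested.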